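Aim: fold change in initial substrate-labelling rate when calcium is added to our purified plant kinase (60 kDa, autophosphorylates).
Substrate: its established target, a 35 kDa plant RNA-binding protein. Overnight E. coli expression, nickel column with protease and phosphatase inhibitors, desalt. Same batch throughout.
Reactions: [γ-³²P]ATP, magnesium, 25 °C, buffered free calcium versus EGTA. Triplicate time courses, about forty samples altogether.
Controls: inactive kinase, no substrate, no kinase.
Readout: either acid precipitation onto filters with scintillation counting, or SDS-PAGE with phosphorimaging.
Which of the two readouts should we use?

The deciding quantity is the label on the substrate compared with the label on everything else that acid precipitates. As an illustration, a reaction might contain 50 nM kinase and 5 µM substrate. An initial rate requires conversion below roughly 10%, so the substrate would carry at most 500 nM phosphate, and perhaps 50 nM at early times. A kinase labelling two to five of its own sites could contribute 100 to 250 nM. A hundredfold excess of substrate protein therefore does not guarantee an excess of substrate signal.

The comparison is least favourable in EGTA if calcium activates the enzyme. With tenfold activation, substrate labelling there would be only 5 to 50 nM over the same period, and this small number is the denominator of the fold change. Free ATP adds to the difficulty on filters, since retaining just 0.01% of a 100 µM pool is equivalent to 10 nM product. The no-substrate control permits subtraction of autophosphorylation, but the difference between two similar counts is noisy, and the subtraction assumes that substrate does not alter the kinase's own labelling.

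On a gel, 60 and 35 kDa are widely separated, and free ATP runs far ahead of both. Phosphorimaging is linear over about four orders of magnitude or more, ample for a likely change of severalfold to a hundredfold. Its lack of absolute counts matters little because the conversion factor cancels in a ratio. Forty samples occupy three or four small gels, so filters would save only modest effort.

The preparation raises no reason for delay. Desalting removes most of the imidazole and small phosphatase inhibitors, and any remainder is common to both conditions. Bacterial RNA may accompany an RNA-binding protein through a nickel column, but one batch keeps that load constant across the comparison. Labelling by contaminating enzymes would appear in the no-kinase and inactive-kinase controls already planned.

Use SDS-PAGE with phosphorimaging, and take the fold change from the initial slopes of the 35 kDa band with calcium and with EGTA.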